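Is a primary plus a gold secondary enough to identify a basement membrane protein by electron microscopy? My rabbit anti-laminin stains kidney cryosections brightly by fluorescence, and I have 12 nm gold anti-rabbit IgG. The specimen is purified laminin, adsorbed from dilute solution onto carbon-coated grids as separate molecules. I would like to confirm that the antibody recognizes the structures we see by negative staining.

**Best answer:** A primary followed directly by gold is standard, but it can label sparsely inside dense matrix, where bulky conjugates probably penetrate poorly. That is when an unconjugated bridging antibody is worth adding. Your molecules lie separately on a support film, with no matrix around them, so use the ordinary method. Block the grids, apply the primary, wash, apply your anti-rabbit gold, wash again, and negatively stain. Check background on a grid without primary. A bridge would needlessly increase the distance between each molecule and its marker.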